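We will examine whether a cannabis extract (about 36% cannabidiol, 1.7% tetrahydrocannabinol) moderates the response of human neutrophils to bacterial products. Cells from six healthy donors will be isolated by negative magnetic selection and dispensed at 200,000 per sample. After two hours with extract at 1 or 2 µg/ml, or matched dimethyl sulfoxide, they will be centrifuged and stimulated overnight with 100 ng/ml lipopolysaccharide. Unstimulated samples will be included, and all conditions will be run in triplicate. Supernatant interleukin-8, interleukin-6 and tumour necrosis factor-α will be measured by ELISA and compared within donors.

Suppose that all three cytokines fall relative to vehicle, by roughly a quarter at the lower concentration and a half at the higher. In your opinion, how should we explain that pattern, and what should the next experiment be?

Three cytokines falling in step makes me look for something they share, either a signalling pathway or the number of living cells. Could the extract simply be killing neutrophils? They are short-lived, and an ELISA cannot distinguish fewer cells from quieter ones. To explain the whole pattern, though, the extract would have to remove roughly a quarter and a half of the secreting cells, early enough to affect overnight accumulation. These doses supply about 1.1 and 2.3 µM cannabidiol and at most 0.1 µM tetrahydrocannabinol. Outright cannabidiol toxicity generally needs roughly 10 µM or more, and here most free compound is removed after two hours. Other constituents or serum-free exposure could narrow that margin, but I think death on this scale is unlikely.

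I also wonder whose cytokines these are. Neutrophils make plenty of interleukin-8 but little tumour necrosis factor and very little interleukin-6, so a few monocytes could contribute disproportionately to the latter two. Negative selection usually gives high purity, however, and trace monocytes would be unlikely to explain a halving of interleukin-8.

I would therefore read the pattern as concentration-dependent dampening of the lipopolysaccharide response, probably at a shared step such as NF-κB or p38 signalling, without yet crediting cannabidiol specifically. Next I would compare the extract with matched pure cannabidiol, alone and with tetrahydrocannabinol, over a wider concentration range, measuring cytokine transcripts at two to four hours alongside overnight secretion. Including absolute live-cell counts, annexin V staining and a monocyte stain would confirm that each surviving neutrophil produces less.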